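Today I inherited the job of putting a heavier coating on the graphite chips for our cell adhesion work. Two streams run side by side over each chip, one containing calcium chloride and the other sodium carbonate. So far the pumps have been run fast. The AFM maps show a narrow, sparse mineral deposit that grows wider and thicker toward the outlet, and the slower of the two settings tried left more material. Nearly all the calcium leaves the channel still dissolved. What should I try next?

The usual move is to slow the flow, which can backfire if a byproduct accumulates and destroys the species that builds the film. Iodine appears to do that to aryl radicals in diazonium/iodide grafting. My streams, however, simply precipitate calcium carbonate. They leave sodium chloride behind, and there is no radical for anything to trap. More residence time should let them mix further and deposit over more of the chip. I will halve both flows, keep the run time unchanged, and measure the deposit at the same position.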